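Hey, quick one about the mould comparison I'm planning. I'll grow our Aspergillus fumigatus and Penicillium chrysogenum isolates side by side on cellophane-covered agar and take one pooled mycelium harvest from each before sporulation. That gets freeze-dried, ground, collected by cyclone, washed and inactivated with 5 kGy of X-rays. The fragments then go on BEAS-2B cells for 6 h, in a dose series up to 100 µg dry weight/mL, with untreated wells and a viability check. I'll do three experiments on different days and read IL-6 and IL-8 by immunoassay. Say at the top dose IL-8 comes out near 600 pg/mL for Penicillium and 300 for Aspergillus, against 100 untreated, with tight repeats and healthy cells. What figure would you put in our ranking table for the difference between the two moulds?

The immunoassay measures IL-8 released in response to everything in a particular powder. Subtracting the untreated value gives 500 pg/mL for Penicillium and 200 for Aspergillus, a 2.5-fold ratio, or twofold before subtraction. The question is whether that gap belongs to the moulds or to these two preparations.

Each mould is represented by one harvest, ground and processed once. The response per microgram depends on mycelial age, exposed wall polysaccharides, fragment size, what washing removes and any contaminants picked up. Growing the isolates side by side helps, but they develop at different rates, and grinding and cyclone collection need not give the same particles twice. Pooling averages over plates without averaging over production runs. Batch variation would have to reach about twofold to account for the result, which is quite plausible for crude fungal material.

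If the moulds were equally potent on average, two unequal batches could still give exactly these numbers. The repeats would be tight because all three experiments draw on the same powders, and the dose curves and viability could look excellent. Those checks show that the assay is reproducible, but they contain no information about variation between batches.

Residual fungal protease could also lower measured IL-8, since 5 kGy would not reliably destroy enzymes. Washing should remove most soluble activity, making this a lesser concern that an IL-8 spike recovery would settle.

No figure for the difference between the moulds should go in the ranking table yet. The supportable entry is "2.5-fold greater IL-8 increase for the Penicillium preparation at 100 µg/mL, one batch each, mould ranking undetermined". Ranking the isolates requires at least three independently grown and processed batches of each, compared across the dose series with batch as the unit of replication. A claim about the species would also need several isolates of each.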